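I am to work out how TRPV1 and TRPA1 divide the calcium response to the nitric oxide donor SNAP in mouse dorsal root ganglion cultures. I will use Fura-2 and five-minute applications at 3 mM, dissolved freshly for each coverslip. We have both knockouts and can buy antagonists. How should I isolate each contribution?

Donor decay in storage is the usual worry, but fresh solutions cover that. More troubling is that I must measure parts by taking them away, when one may keep another working. Legionella lacking an export adaptor also degrades a core secretion component as growth ends, so unrelated cargo seems to need the adaptor. If TRPV1 similarly sustains TRPA1, I would mistake TRPA1's signal for TRPV1's.

With SNAP, deleting TRPV1 can nearly silence the slow TRPA1 component, though acute block mostly spares it. Labs using other agonists get different answers, so I must check.

I'll assign components in wildtype cells, blocking TRPV1 with 1 µM BCTC or TRPA1 with 100 µM AP-18, three minutes ahead. Then I'll compare knockout counts and amplitudes. If deletion costs more than blockade, I'll attempt rescue by sensitizing for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS.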